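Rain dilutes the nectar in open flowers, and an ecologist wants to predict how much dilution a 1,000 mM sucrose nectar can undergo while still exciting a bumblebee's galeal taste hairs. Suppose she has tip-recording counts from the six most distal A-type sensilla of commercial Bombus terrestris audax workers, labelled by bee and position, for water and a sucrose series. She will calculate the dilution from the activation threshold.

Base the calculation on sensilla 1–3 alone, with every concentration tested against water.

Question 1. Why should she set aside half the positions?

Sensilla 4–6 fire more to plain water, and in practice spike sorting does not separate this activity from that of the main sugar neuron. Pooling adds firing that can be confused with a response to dilute nectar, and any resulting threshold error passes straight into her dilution factor.

Question 2. Why not subtract the water counts?

Subtraction presumes that the background is the same in every solution. Lactose, xylose and mannose above about 10 mM shut it down, and its behaviour in sucrose is unsettled, so that presumption is unsafe.

Question 3. How does she obtain the dilution factor?

She fits a mixed model to sensilla 1–3, with bee as a random effect, and finds the lowest concentration exceeding water at post hoc p<0.05. She then divides 1,000 mM by that threshold. If it were 10 mM, she would report that the nectar still excites these hairs after a hundredfold dilution.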